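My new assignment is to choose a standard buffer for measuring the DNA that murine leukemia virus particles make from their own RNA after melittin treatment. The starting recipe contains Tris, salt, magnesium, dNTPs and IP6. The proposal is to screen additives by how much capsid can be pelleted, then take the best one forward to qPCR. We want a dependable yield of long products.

That screen would reward the wrong property. All four ribonucleoside triphosphates stabilize cores, as does high IP6, yet among these only ATP and CTP restore efficient synthesis. Ranking pellets could hand me GTP, UTP or millimolar IP6, with sturdy cores and very little DNA.

The larger problem is that the starting recipe has no ribonucleotides, and it needs them at millimolar levels. I'll build in 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP from neutralized stocks. Using just ATP or just CTP at 6.7 mM would also do. I mustn't economize, since a fivefold dilution of the mixture cripples synthesis.

I'll begin with 40 µM IP6, 3.3 mM MgCl₂ and 6.25 µg/mL melittin, allow 10 hours at 37 °C, and purify the DNA. Conditions will be ranked by early, intermediate and late copy numbers, with endpoint PCR to confirm length. The dependence may not carry over to every buffer, so I'll include a ribonucleotide-free version of ours.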